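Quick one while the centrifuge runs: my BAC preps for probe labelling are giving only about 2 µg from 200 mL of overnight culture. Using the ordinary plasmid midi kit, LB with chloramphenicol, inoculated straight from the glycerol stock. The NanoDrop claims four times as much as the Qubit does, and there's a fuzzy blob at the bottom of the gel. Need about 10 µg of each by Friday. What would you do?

I'd regrow at a larger scale and modify the midi. Trust the Qubit: the blob is almost certainly RNA, which inflates the NanoDrop reading. BACs sit at one or two copies per cell, so 2 µg from an unmodified kit is unsurprising.

Streak today, grow a colony for eight hours tomorrow, then dilute 1:500 into 1 L of LB with 12.5 µg/mL chloramphenicol for 16 hours. If time is short, inoculate the starter from the glycerol.

Split each culture between two gravity columns, using about 20 mL of each lysis buffer per 500 mL, with fresh RNase A at 100 µg/mL in the resuspension buffer. Invert gently, lyse for no more than five minutes and clear thoroughly. Elute in five 1 mL portions at 65 °C, which helps release large DNA. Precipitate with 0.7 volumes of isopropanol, wash and dissolve overnight without overdrying.

If yours is a silica spin kit, skip the column: precipitate the cleared lysate, treat with RNase, extract with phenol/chloroform and reprecipitate.

Keep your current preps, since 1 µg is enough for a nick translation and roughly ten hybridisations. If Friday looks doubtful, phi29 amplification of 10 ng with a high-yield kit should give over 10 µg overnight, and it labels well.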